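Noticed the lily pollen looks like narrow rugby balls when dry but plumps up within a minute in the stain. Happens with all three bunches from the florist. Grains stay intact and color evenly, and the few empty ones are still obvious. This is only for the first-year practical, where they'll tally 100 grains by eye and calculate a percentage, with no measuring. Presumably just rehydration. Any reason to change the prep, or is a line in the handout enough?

A line in the handout is enough, and yes, it's rehydration. Lily pollen folds inward along its single furrow as it dries, then opens out again when it takes up water. Your grains stay intact and the empty ones remain obvious, so the swelling won't affect the tally.

You could write, "Dry lily pollen is narrow and folded, and swells as it absorbs the stain. Wait two minutes before counting, then score each grain as stained or empty by its color, regardless of shape."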